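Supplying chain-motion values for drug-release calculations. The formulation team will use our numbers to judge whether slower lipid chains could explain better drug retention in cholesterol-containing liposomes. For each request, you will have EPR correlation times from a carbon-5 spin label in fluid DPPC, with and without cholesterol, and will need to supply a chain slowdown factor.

1. Hold back the label's factor. In simulated fluid DPPC, cholesterol roughly halves the label's speed, yet strongly orders host carbon 5 while scarcely changing its effective time.

2. Simulate your labelled formulation with and without cholesterol, because results differ between labs and yours needs checking.

3. Follow comparable axes, namely the cross products of the label's N–C bonds and of carbon 5's C–H bonds.

4. Fit each second-rank orientational correlation curve's plateau and decay time separately, since ordering isn't slowing.

5. Supply the label's factor only if the host's matches within small errors.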